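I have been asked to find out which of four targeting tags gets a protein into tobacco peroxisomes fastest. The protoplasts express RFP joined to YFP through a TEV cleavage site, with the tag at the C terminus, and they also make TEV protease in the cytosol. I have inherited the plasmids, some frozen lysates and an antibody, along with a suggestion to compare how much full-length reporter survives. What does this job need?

I need to know whether cutting preceded import. Peroxisomes admit folded complexes, so protease probably rides in on its substrate and keeps cutting. That is unproven, but a blot could then hide a tenfold difference. RFP cut inside stays inside, so I will image live protoplasts at matched protease levels, locating peroxisomes by YFP. Dividing background-subtracted mean peroxisomal RFP by mean cytosolic RFP gives B. The imported fraction is Bv/(Bv + 1 − v), where v is the peroxisomal share of volume, which I must measure, excluding the vacuole. The highest fraction marks the fastest tag.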